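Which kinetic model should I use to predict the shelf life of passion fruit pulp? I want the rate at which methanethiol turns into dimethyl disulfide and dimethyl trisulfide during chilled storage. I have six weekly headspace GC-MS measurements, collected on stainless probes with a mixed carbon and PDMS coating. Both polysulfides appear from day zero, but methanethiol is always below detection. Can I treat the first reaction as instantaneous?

Don't fit that yet, because your sampler could produce the same pattern. Methanethiol can go completely unseen on steel-cored probes despite the carbon, and polysulfides may read high. If oxidation on steel is responsible, which remains a hypothesis, your rate would partly describe the probe.

Rerun the storage series using a thin-film SPME sheet alongside one glass-jacketed PDMS stir bar, giving you both surface area and capacity. Condition them, then seal them in the headspace of a 20 mL vial holding 3 g of pulp and internal standard. Give them 150 minutes at 40 °C with no stirring, and thermally desorb both in the same tube at 240 °C, splitless. Build your calibration in pulp.

People's results with these samplers are mixed, so see for yourself. Add just methanethiol, around 10 µg/kg, and extract immediately with each setup. Extra polysulfide with only the probe points to conversion during measurement. Fit your rates once the thiol spike is recoverable, treating remaining nondetects as upper bounds.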